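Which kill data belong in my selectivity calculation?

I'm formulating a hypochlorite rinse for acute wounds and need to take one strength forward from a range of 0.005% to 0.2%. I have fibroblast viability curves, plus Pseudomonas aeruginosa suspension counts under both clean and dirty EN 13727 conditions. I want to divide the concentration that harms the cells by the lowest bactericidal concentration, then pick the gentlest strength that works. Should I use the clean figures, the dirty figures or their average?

Measure the bactericidal concentration again with your inoculum in peptone broth, because neither existing dataset gives a dependable denominator. Wound fluid contains broken-down protein, which seems to use up chlorine more readily than intact albumin. Clean conditions miss that demand, so a rinse around 0.005% can look excellent yet do essentially nothing in acute exudate. Dirty conditions contain red cells and can push you toward a needlessly harsh strength. There is no reason for averaging to cancel those errors.

Dissolve casein peptone at 15 g/L, soy peptone at 5 g/L and sodium chloride at 5 g/L, adjust to pH 7.2 and sterilize. Suspend your bacteria in it. Give 0.5 mL of this suspension two minutes with 0.5 mL of 3 g/L bovine serum albumin, then add 4 mL of a candidate rinse. Each tube now holds 2 g/L peptone and 0.3 g/L albumin.

Transfer samples into validated neutralizer after 1, 5 and 15 minutes, and count survivors. Timing matters near 0.2%, where the load mostly changes how fast killing happens. Keep clean and dirty tubes as comparators, but take your denominator from the weakest rinse that meets your target with peptone at the intended contact time. Match exposure time and load in the fibroblast assay as closely as you can, since culture medium consumes chlorine too.

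The recipe has had little validation, so check it with pooled, centrifuged, sterile-filtered acute exudate if you can. Use that in place of albumin, with bacteria in standard diluent, and note any collection dilution. At a partly effective strength, calculate paired differences in log reduction (recipe minus exudate) and plot them against pair means. Give the average difference, its confidence interval and limits at 1.96 standard deviations either side. A positive average means the recipe is optimistic, and a broad interval covering zero does not establish equivalence.

Don't carry your ratio over to chronic wounds, bleeding, biofilms or undiluted exudate.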